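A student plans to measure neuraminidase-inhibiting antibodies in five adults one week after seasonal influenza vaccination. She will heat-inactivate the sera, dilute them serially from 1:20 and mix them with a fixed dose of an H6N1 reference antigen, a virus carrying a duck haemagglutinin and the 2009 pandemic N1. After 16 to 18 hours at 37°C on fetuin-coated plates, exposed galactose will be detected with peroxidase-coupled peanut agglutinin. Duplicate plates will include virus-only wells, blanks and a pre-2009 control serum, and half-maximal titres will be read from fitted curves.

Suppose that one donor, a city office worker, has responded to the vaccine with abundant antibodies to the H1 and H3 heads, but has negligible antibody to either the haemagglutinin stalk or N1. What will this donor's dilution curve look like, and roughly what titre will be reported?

The obvious expectation is a flat curve with no measurable titre. Neuraminidase removes sialic acid from fetuin, exposing the galactose that peanut agglutinin binds. A serum with negligible antibody to N1 leaves the enzyme working, so its wells should develop about as much colour as the virus-only wells.

What could undo this is that the antigen is a whole virus. Antibodies bound to haemagglutinin can hinder the virion's attachment to fetuin or crowd neighbouring neuraminidase molecules, lowering the signal without recognising the enzyme at all. This donor has abundant haemagglutinin antibodies, so they could produce a false titre if they bound the test virus in quantity.

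That would require them to recognise H6. The head is the most variable part of haemagglutinin, and antibodies raised against H1 and H3 heads seldom bind the H6 head appreciably, which is why an avian subtype is used in this assay. H1 and H6 do share conserved stalk epitopes, and antibodies to those can interfere, but this donor has negligible amounts. A city office worker is also very unlikely to have acquired H6 antibodies from birds. Heat inactivation deals with the heat-labile serum inhibitors that might otherwise suppress the signal at low dilutions.

The straightforward expectation therefore holds. The curve will stay near 100% of the virus-only signal across the series, perhaps with a slight nonspecific dip in the most concentrated wells, and will not reach 50% inhibition. There will be no half-maximal point to fit, so the titre will be reported as below 20, often entered as 10 for calculations, correctly identifying this donor as negative for N1-inhibiting antibody.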